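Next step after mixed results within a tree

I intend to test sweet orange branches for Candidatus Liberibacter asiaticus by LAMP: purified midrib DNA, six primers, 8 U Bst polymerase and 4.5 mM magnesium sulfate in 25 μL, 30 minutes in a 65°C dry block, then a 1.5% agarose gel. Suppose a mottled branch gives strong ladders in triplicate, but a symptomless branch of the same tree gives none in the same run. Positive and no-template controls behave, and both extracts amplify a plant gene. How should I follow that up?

Let's put the two branches side by side and ask whether they really conflict. This bacterium lives in phloem and is distributed very unevenly through a tree. Mottled leaves often carry a lot, while a symptomless branch may carry little or none. One positive branch and one negative branch is therefore an ordinary pattern for an infected tree.

Could the ladders be false? A gel does not establish sequence identity, and LAMP can produce ladders from primer artefacts or carryover. But we would need that to happen strongly in all three reactions from the mottled branch while sparing the other branch and the no-template controls. Contamination of that one extract is possible, though real infection fits the symptoms much better.

Could the negative be a failed reaction? The positive control shows that the reagents and block worked, and the plant gene shows that the extract contains amplifiable DNA. An abundant plant target can conceal mild inhibition, but that would mainly matter near the detection limit. It is unlikely to erase a load like that in the mottled branch. We should read the result as not detected in that sample, which still allows a low-level infection.

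We should therefore treat the tree as infected and follow up with confirmation and sampling, with no need to rework the LAMP conditions. We can send fresh mottled leaves for an established species-specific qPCR and notify the plant health authority where required. If the distribution matters, we can test midribs from several shoots on the symptomless branch and around the canopy, plus fibrous roots, keeping the extracts separate. We should also survey neighbouring trees and retest negatives in a few months. The negative branch does not justify using it for budwood or assuming that pruning the mottled one will cure the tree.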